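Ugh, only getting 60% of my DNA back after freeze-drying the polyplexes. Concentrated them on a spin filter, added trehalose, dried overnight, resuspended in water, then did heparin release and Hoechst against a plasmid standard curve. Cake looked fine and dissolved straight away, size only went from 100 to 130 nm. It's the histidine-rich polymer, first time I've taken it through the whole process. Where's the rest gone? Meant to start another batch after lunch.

My bet is the spin filter, since cationic polyplexes stick to membranes. Next is incomplete heparin release, which makes Hoechst read low. The cake and size suggest drying went fine.

Before starting, assay fresh, unfiltered polyplexes and your reconstituted sample with your usual heparin and fivefold more, for 30 minutes at pH 8 to deprotonate the histidines. Match heparin and trehalose in the standards. If fresh polyplexes also read low, or recovery rises, fix the release step. If only the processed sample stays low, soak the filter in heparin, if you still have it, and assay that.

This afternoon, skip the filter if you can, dry the larger volume and resuspend in less water, keeping final trehalose around 10%. Otherwise, spin gently and rinse the membrane. Save an aliquot at every step.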